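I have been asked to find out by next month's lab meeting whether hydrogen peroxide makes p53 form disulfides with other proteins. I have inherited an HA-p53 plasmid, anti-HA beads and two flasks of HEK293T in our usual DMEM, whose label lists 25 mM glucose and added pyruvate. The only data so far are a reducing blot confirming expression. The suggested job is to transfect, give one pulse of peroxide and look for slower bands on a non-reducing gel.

My first decision comes before transfection, because those flasks could hand me a false negative. At 25 mM glucose, peroxide may leave almost no p53 complexes, presumably because well-supplied NADPH production keeps disulfide reduction fast. Dosing in PBS would remove the pyruvate, but I shouldn't expect that to recover the bands. I need to change how the cells grow.

Today I'll split some into 5.6 mM glucose DMEM with 10% fetal bovine serum and 2 mM glutamine. They will stay in it through the pulse. Since the required lead time is unknown, I'll pilot one night and four days. Support for this effect is slim, so I'll carry the original cultures along to check it.

Each medium gets untreated, peroxide and 200 µM diamide dishes, harvested at about 15 minutes. I'll block with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, lyse with 100 mM iodoacetamide and pull down HA. Only discrete upper bands that return to monomer on reduction will count.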